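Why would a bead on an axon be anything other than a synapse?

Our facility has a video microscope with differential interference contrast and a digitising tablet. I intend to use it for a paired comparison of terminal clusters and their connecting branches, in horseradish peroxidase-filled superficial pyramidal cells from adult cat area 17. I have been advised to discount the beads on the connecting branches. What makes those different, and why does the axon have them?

Many of them are bulges that contain mitochondria but no vesicles. In your preparation, only about half the swellings on connecting branches form synapses when the tiniest are included, whereas nearly all cluster boutons do. Why the bulges occur on those branches is unknown. Swelling size may be a better predictor than location, so halving a count that already omits tiny beads could leave you too low.

Your optics will show the outline of a bead nicely, but they cannot resolve vesicles, a cleft or a postsynaptic density. Equating beads with synapses will therefore inflate the connecting-branch member of each pair.

Trace at 100×, tiny beads included, with a different tablet marker for each compartment. Give cluster boutons a weight of about 1, then repeat the comparison with branch weights from 0.4 to 1. Should the conclusion flip, examine mapped samples from both compartments by serial electron microscopy at 60 nm, scoring vesicles and postsynaptic densities. For synapse totals, expect the clusters to win throughout, and publish that comparison with the branch values given as ranges.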